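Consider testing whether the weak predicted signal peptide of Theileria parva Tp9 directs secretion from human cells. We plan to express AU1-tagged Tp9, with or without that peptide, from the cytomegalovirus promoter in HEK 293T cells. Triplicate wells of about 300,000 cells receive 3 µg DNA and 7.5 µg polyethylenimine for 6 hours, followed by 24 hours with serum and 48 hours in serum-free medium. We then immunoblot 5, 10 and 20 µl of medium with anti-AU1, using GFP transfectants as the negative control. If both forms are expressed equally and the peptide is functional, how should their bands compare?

The main thing I would weigh is release from damaged cells. Your polyethylenimine dose is fairly generous, and 48 hours without serum will kill some cells, so cytoplasmic Tp9 could reach the medium. GFP transfectants probed with anti-AU1 will not reveal that, but your construct without the peptide will, because it is equally expressed and receives the same treatment.

For leakage to erase the difference, it would have to release nearly as much protein as secretion does. HEK 293T cells generally tolerate this schedule, and changing to serum-free medium discards material released by early transfection damage. As a rough estimate, a few percent to a tenth of the cells might lyse during collection, whereas a functional signal peptide exports protein continuously from the living transfected population for two days. A weak prediction score does not necessarily mean inefficient export. Blotting the medium for a cytosolic protein such as tubulin would confirm that leakage is low and similar for both constructs.

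The other point is tag position. An AU1 tag ahead of the signal peptide would be lost on cleavage, but the usual C-terminal placement avoids this.

You should see a clearly stronger band in medium from the construct with the signal peptide, increasing from 5 to 10 to 20 µl. The version without it should give a faint band or none, and the GFP control no specific band. Cleavage should leave the two forms similar in size, although any glycosylation would make the secreted one run higher or broader.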